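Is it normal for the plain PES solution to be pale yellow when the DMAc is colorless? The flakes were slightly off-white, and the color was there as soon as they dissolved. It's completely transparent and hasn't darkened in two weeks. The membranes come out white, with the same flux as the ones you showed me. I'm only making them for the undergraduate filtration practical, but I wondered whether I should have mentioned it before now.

Yes, that's completely normal, and there was nothing you needed to mention. PES has a slight natural amber tint that shows much more in solution than in the flakes. The membranes look white because their pores scatter light.

A clear solution, a stable color and matching flux all say that the dope is fine, so carry on using it for the practical. Keep it tightly capped at room temperature, since DMAc absorbs moisture from the air. I'd only make a fresh batch if it turned cloudy, formed lumps or darkened noticeably.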